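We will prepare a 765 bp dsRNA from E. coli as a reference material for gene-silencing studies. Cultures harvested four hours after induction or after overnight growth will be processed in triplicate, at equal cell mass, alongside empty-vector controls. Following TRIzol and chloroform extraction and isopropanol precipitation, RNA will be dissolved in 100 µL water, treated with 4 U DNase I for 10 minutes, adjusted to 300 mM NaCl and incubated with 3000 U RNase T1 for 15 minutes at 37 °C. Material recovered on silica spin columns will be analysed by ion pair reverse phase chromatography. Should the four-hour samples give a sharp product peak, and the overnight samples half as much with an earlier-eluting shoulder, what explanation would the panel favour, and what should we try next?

Let's start with what the shoulder means. On ion pair reverse phase, shorter duplexes generally elute earlier, so we probably have trimmed or broken product, provided the empty-vector traces are clear there.

Could our RNase T1 have done that? We are adding 30 U/µL, a generous dose, but T1 needs unpaired guanosines. At 300 mM NaCl, a 765 bp duplex sits roughly 50 °C below its melting temperature, leaving little to attack beyond tails and existing damage. Overnight cells might contain two or three times less RNA, raising the enzyme-to-substrate ratio, but the enzyme concentration and exposure are unchanged. The sharp four-hour peak argues strongly against that treatment destroying half of an intact duplex.

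Could the columns saturate? They typically hold roughly 100 µg, but overloading should penalise the RNA-rich four-hour samples most, and would not readily create a shoulder.

Now we compare timescales. Our digestion lasts 15 minutes, whereas overnight culture adds roughly 12 hours in which synthesis falls and cellular nucleases keep working. A half-life of about that length would suffice, even in a strain lacking RNase III.

We would therefore favour degradation in the ageing culture, with declining synthesis contributing to the lower yield. We should harvest at four hours for now and try a time course at two, four, six and eight hours. Spiking purified duplex into an overnight empty-vector lysate in TRIzol would check the interpretation, since it should emerge sharp if the damage precedes extraction.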